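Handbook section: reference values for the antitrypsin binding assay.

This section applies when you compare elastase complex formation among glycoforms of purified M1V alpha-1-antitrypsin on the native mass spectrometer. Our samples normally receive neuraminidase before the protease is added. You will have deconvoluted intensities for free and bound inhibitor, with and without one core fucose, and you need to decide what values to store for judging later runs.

1. Assay digested and untreated aliquots with identical, substoichiometric elastase doses, because digestion can change function. Fucose remains attached to desialylated M1V but no longer favors binding.
2. Calculate F = fucosylated complex-to-free ratio/non-fucosylated complex-to-free ratio in three independent experiments, so that you can estimate uncertainty.
3. Store one reference for digested M1V if F, including its uncertainty, is within tolerance of one. Keep two for untreated M1V, whose values would exaggerate fucosylated binding in digests.
4. Repeat for each protein, variant and glycosidase, because some glycan effects persist after trimming.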